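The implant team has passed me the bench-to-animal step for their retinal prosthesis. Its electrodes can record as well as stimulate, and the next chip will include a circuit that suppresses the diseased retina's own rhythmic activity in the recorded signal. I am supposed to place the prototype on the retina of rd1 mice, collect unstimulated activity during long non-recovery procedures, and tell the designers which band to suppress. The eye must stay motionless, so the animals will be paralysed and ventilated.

The decision that matters most comes before I place an electrode. My instinct is urethane for its long, steady action, but it changes the oscillator, and even direct retinal contact cannot undo that. I would measure a peak around 7-8 Hz and about 1 Hz across, and the designers would build the wrong circuit.

Ketamine/xylazine should give 10-15 Hz and a width near 5 Hz, even in a paralysed, ventilated mouse. That frequency agrees with isolated retina, where blocking NMDA receptors leaves the rhythm alone. I will induce with 87.5 and 10 mg/kg respectively, intraperitoneally, and supplement with 10% ketamine doses before an hour passes. Benzodiazepines are out, and I distrust isoflurane and barbiturates because they also enhance GABA-A signalling.

Paralysis masks reflexes, so I need a dosing schedule proven in unparalysed mice, surgical anaesthesia and ventilation first, and continuous heart-rate monitoring with extra anaesthetic at any arousal.

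I will fit Gaussians above the aperiodic background of the log spectra, then report the median centre and a width covering the variation between mice. With little evidence and no awake comparison, I will request a programmable band.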